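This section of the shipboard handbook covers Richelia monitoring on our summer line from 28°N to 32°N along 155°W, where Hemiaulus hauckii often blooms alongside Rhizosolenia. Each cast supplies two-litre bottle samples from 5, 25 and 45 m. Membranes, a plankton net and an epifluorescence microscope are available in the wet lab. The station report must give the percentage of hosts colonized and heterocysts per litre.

Counting orange trichomes on membranes is customary, but it can miss virtually all Richelia in H. hauckii. These symbionts may fluoresce chloroplast-red and be masked by the filter.

1. Count hosts by species on bottle filters, because concentrations require known volumes. Count Richelia in Rhizosolenia there too, since it stays orange.
2. Mount fresh material from a gentle tow in seawater on glass. This avoids membrane interference and reliance on preservation.
3. Count H. hauckii cells from many chains, then lightly crush and disperse them. Never skip this step, because intact cells can conceal symbionts.
4. Score trichomes with terminal heterocysts using optics that transmit red, since colour alone misleads. Log colour and heterocyst number, and tally unreadable cells separately to avoid false negatives.
5. Divide positives by hosts scored for prevalence. Multiply prevalence by heterocysts per positive host and bottle hosts per litre, noting that this assumes uniform ratios with depth.
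6. Compare filtered, intact and crushed preparations initially and whenever the water mass changes, because populations may differ. Direct counts suffice where symbionts are orange and the preparations agree.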